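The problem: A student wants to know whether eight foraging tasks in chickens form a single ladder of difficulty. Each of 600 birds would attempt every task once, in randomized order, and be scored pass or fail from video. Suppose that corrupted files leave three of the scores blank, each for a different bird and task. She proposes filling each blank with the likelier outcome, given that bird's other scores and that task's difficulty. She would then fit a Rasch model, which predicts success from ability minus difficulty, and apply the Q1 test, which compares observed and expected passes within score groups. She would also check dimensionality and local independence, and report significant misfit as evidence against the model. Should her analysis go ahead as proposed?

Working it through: The part that makes me pause is filling blanks with the likelier outcome. That uses the logic of the model to create data on which the model is then tested, and it makes responses more orderly than real ones would be. It could hide misfit, or even create some, since a Rasch model expects a certain amount of randomness and Q1 can react to tasks that discriminate too sharply.

But how much could it do here? There are 4,800 scores and three blanks, so we are talking about 0.06% of the data. Each affects a different bird and task. At worst, three birds move into a neighbouring score group, and three task totals change by one out of 600. With eight tasks there are only seven informative score groups, typically holding dozens of birds each. The filling could nudge a result already sitting on the significance threshold, but such a result would be borderline however she handled it. File corruption also gives us little reason to suspect that failures went missing selectively. Multiple imputation would buy her essentially nothing.

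Could learning or fatigue distort the ladder? Randomizing the order stops either from consistently favouring particular tasks, and substantial carryover between tasks is something her local independence check addresses. Could the tasks draw on two different abilities that Q1 overlooks? They could, since Q1 is mainly sensitive to how success rises with ability, but she is checking dimensionality separately.

Then there is the interpretation. Six hundred birds may be enough to expose fairly modest departures, yet these would still be evidence against the model, which is all she proposes to claim. She isn't saying that misfit rules out every possible ordering of the tasks, or that a nonsignificant test proves a single ladder.

So the one real flaw in principle is far too small to matter in these data, and the design already covers the other concerns. I'm quite sure she should go ahead as proposed.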